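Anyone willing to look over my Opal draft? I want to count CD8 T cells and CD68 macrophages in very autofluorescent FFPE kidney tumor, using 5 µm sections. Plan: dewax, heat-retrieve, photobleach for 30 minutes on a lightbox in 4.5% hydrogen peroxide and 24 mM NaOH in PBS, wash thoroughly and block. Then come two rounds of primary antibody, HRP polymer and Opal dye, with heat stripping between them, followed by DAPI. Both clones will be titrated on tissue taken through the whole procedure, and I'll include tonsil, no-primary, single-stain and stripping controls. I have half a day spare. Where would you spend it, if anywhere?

Kidney tumor autofluorescence comes from several sources, including fixation products, red cells, collagen and lipofuscin, and they will not bleach equally. Could surviving pigment be counted as a macrophage? It is a risk, especially around old hemorrhage, but tyramide amplification should give strong signal over the reduced background, and the no-primary control will show what remains.

Do the two epitopes tolerate alkaline peroxide equally well? They may not, and the second target also experiences an extra heating step. That would matter if the dilutions were borrowed from untreated sections. Here both clones are titrated on tissue taken through the whole procedure, so weakened staining should surface before any counting. Those same slides will reveal whether the treatment lifts sections off the glass.

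Tonsil is not interchangeable with kidney, which brings its own endogenous biotin and often abundant blood. However, polymer detection does not use biotin, and thirty minutes in 4.5% peroxide should substantially quench endogenous peroxidase. Any surviving activity would deposit dye on the no-primary slide. Tonsil only has to show that the staining works.

Might the bleach damage the wanted fluorescence along with the unwanted? The order rules that out, because the Opal dyes and DAPI arrive after bleaching and thorough washing. The first dye does face heat stripping, but it is covalently deposited and designed for that treatment.

The antibodies could also differ in how readily they strip. Leftover first-round antibody would pick up the second color and make T cells and macrophages appear double positive. The stripping control tests exactly this, and the single stains distinguish it from spectral bleed-through.

Finally, a 5 µm section cuts large, branching macrophages differently from compact lymphocytes. That is an ordinary limit of counting cell profiles, and more bench work would not remove it.

I would leave the half day unspent and run the protocol as drafted.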